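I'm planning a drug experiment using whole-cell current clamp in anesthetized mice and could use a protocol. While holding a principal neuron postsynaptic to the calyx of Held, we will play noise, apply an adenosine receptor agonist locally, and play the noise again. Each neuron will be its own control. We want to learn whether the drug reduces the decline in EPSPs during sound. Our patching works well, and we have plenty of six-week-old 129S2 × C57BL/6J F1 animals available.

Get C57BL/6J mice for this experiment. Your hybrids have about double the spontaneous firing, or somewhat more, and show hardly any decline during sound. Their terminals are probably depressed already by that ongoing activity. A patch electrode sees the same presynaptic history as an extracellular one, and a paired design cannot reveal a reduction in depression when there is almost none to reduce.

I would proceed as follows.

1. Use animals 30–60 days old under ketamine-xylazine, and screen them with auditory brainstem responses, since this strain loses high-frequency hearing later.
2. Count spontaneous calyceal EPSPs before applying anything. Include those that fail to trigger a spike, because presynaptic activity is what depletes the terminal.
3. Designate cells with input rates under 20 Hz as your primary group in advance. Budget two or three recordings for each one you need.
4. Give 400 ms of broadband noise at 80 dB SPL every 4 s. Take the maximum rising slope of each EPSP, average over the closing 50 ms, and divide by the mean before sound onset.
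5. Check that untreated quiet cells lose roughly 40% of their strength. The strain recommendation rests on few animals and its mechanism is inferred, so confirm this with your own electrodes early.
6. Apply agonist or vehicle and repeat, measuring a fresh baseline and both spontaneous and driven input rates.
7. Plot the ratios against spontaneous rate, and analyze the paired changes separately for the quiet and busy groups.

Take particular care over the rates after treatment. With depletion fraction f per spike and recovery time constant τ, the expected ratio is approximately (1 + fτ × resting rate) / (1 + fτ × driven rate). A rise in resting activity or a fall in driven activity will therefore lessen apparent depression without any change in release properties. Attribute the effect to the terminal only if both rates remain comparable.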